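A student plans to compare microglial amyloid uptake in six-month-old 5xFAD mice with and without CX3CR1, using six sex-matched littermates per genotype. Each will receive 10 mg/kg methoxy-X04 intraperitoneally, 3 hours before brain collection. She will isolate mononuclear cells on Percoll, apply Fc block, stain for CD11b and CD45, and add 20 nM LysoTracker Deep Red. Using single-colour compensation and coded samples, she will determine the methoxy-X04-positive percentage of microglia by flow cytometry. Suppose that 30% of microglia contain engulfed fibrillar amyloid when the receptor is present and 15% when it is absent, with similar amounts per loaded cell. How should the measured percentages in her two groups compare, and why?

I first want to know whether a methoxy-X04-positive cell really contains amyloid. The dye is lipophilic and enters the brain, so microglia could hold some without any fibrils. But it is retained by binding to stacked β-sheets, while unbound dye clears over the three hours and washes out further during isolation. Microglial autofluorescence also reaches the violet-excited channel, though at six months it should be modest beside an amyloid-loaded cell. How much background would matter? If 10% of unloaded cells crossed the gate, I'd get about 37% and 24%, which compresses the difference without reversing it. Erasing it would require nearly a fifth of the unloaded knockout cells to turn positive selectively. I see no reason to expect that, and dye-injected mice without the 5xFAD transgene would set the gate appropriately.

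Next I wonder about other fluorescence. LysoTracker Deep Red is spectrally distant from methoxy-X04, and 20 nM is too little to disturb lysosomes appreciably during a brief stain. If the knockout is the common GFP knock-in, only one group may be green, but GFP contributes little to the blue detector, and a GFP-only compensation control handles it.

Could the groups differ in how readily loaded cells are detected? The amount per loaded cell is similar, so those cells should clear the threshold equally well. The dye can also reach fibrils already inside cells, so I read the signal as current amyloid content, reflecting both uptake and degradation.

I therefore expect the measurement to follow the biology, with roughly 30% methoxy-X04-positive microglia when CX3CR1 is present and roughly 15% when it is absent. The positive cells should be similarly bright in both groups, and the twofold difference arises because half as many of the knockout microglia, proportionally, contain fibrillar amyloid for the dye to bind.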